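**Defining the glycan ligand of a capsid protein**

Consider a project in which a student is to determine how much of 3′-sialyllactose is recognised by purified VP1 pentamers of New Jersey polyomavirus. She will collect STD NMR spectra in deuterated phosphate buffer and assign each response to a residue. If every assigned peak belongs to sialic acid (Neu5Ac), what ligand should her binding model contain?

The tempting answer, Neu5Ac alone, fails for this protein. Its methyl glycoside shows no detectable binding at 2 mM, and galactose, though absent from the difference spectrum, accounts for close to a third of the buried interface. Galactose contacts with D298 probably underlie the requirement, while the reason for its silence remains unresolved.

Sufficiency must therefore be tested with additional ligands. Prepare two samples containing 27 µM VP1 and saturate for 2 s. The first receives 2 mM 2-O-methyl-α-Neu5Ac. When it gives no response, add 3′-sialyllactose to demonstrate that the sample can report binding. The second receives 1 mM each of 3′- and 6′-sialyllactose, distinguished by their Neu5Ac equatorial H3 resonances. Only the 3′ isomer responds in this mixture, so examine the 6′ isomer by itself to rule out competition.

Quote the concentration with each negative result, as weak binding can escape detection. Naming a minimal ligand takes more evidence, such as a disaccharide test backed by a complex structure. The student should build her model with the galactose and its α2,3 linkage retained.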